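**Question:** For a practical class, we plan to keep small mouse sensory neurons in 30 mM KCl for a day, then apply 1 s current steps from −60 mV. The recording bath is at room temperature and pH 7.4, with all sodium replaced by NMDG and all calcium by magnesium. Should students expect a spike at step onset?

**Best answer:** An all-or-none response to an abrupt stimulus can outlast much of the activity behind it, because a remnant is enough. Bees extend their mouthparts even to a poorly learnt odour when it is concentrated, probably because a faint memory suffices. Likewise, in ordinary saline, chronically depolarized neurons fire to steps even when slow ramps fail, probably because a step recruits the remaining sodium channels before they inactivate.

But that requires some remaining inward current. NMDG doesn't pass through sodium channels, and you have also removed the calcium that might support a spike, so there is no remnant to recruit.

Expect the membrane to charge without firing an action potential. Ordinary steps will show this perfectly well, so run them as planned.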